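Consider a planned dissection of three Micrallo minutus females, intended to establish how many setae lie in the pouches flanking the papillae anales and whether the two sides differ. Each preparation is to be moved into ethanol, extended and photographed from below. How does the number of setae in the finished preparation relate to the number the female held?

Let one pouch start with N loose setae. Suppose H leave during handling in fluid and E during extension. The final photograph shows the remainder:

R = N − H − E.

Treating R as N requires both losses to be negligible. Yet a packed pouch in this species sheds most of its setae when the last segment is extended, probably squeezed out by that movement. R is then less than half of N, and the final image cannot distinguish a depleted pouch from one that held little.

The missing terms require earlier observations. Photograph the same view retracted, after handling without extension, and after extension, counting the setae shed from each side at each step. Then N = R + H + E, which is a minimum if any go uncounted.

Try saving each side's setae in a labeled vial for comparison with both sexes, as they were presumably acquired in mating.

Finally, N describes contents alone, and the pouches are symmetrical however unequally they are filled. Report contents from the retracted views and summed counts, and structure from the extended views.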